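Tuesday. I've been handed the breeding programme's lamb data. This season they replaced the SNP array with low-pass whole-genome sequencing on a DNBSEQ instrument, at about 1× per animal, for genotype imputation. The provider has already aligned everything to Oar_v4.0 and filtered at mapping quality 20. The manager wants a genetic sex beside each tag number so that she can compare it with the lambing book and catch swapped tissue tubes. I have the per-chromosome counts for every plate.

A quick run with human cutoffs would probably tell her that the ram lambs are fine and most ewe lambs have failed. Those rules want the X-to-autosome ratio, Rx, confidently above 0.80 or below 0.60. On this reference I should expect females around 0.74 and males around 0.42, well short of the theoretical 1.0 and 0.5. The suspected cause is the incomplete assembly, so I can't count on a different sequencer to avoid it. Paying for more reads wouldn't cure it either.

So what do I need? First I'll turn the counts into reads per base. For each lamb, I'll divide X by each of the 26 autosomes and take the mean as Rx. The SE is the standard deviation of those ratios over √26.

Then I must look at the plot before labelling anything. If it has two clear humps, k-means with k = 2 will give me their centres, and the higher is XX however low it looks. It ought to be about twice the other. If I see just one hump, I'll need known ewes and rams processed identically, since k-means would happily cut one sex in half.

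I'll draw two lines in the gap and make no calls between them. My starting rule is XX for Rx − 1.96 × SE above 0.65, XY for Rx + 1.96 × SE below 0.50, and undetermined otherwise. Those numbers haven't been independently validated, so I'll make sure they actually fall in our gap, then compare the calls with the lambing book.

If the undetermined lambs bunch together and females are scarce, I'll suspect my lines. If a lamb sits away from both humps, I'll look into mixed tissue or a chromosomal abnormality. A tight 0.74 gives me no reason to resample.

I'll also leave a reminder to recalibrate if the provider changes the reference or filters.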